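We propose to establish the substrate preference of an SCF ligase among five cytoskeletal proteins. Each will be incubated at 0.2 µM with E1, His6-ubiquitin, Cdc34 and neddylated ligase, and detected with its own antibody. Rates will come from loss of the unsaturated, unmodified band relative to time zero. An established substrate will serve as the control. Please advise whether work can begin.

Review. Unequal antibody sensitivity is the obvious objection, but normalising each band to its own starting value answers it. I am less comfortable that the molecule being transferred bears a tag, since whatever is appended to a reactant must be accommodated in every pairing. FLAG on a peptide is tolerated by one ring-forming enzyme system yet can prevent cyclisation by another, ProcM, possibly through its dense charge.

Here, poor tolerance of tagged ubiquitin would be misread as low preference by the ligase. On limited, qualitative evidence, His6-ubiquitin can severely curb modification of one SCF substrate while another proceeds normally, so a successful control offers no protection.

I recommend starting once the ranking is specified with 75 µM untagged ubiquitin. If tagged material must be used, compare it with untagged for all five proteins, whatever their charge, before interpreting any low rate.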